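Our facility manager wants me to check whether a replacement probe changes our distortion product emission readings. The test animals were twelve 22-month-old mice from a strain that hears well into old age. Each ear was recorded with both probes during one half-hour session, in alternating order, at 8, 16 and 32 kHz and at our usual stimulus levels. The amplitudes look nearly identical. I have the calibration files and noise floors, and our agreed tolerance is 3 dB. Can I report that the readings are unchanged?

Most people would start by subtracting each ear's original-probe amplitude from its replacement-probe amplitude and seeing whether the differences are small. I pause only because these are old, well-hearing mice with steady emissions. That combination misleads when someone takes stability over months as evidence that outer hair cells survived. Half or more can be missing locally, especially toward the apex, and a survival claim then needs cell counts.

Here, though, both recordings came from the same ear within half an hour. Whatever cells age had removed were equally absent for both probes, and my conclusion concerns the readings themselves. The ordinary paired comparison is right, and I will go ahead with it.

1. I will check the calibration files to confirm that both probes delivered the intended levels.
2. I will match recordings by ear, frequency and level and apply our usual noise floor criterion. I will flag any response measurable with only one probe, since dropping it silently could hide a difference.
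3. I will calculate replacement minus original amplitude, in decibels, for every pair. Where both ears of a mouse were tested, I will average their differences so that each animal counts once.
4. For each frequency and level, I will find the mean difference and its 95% confidence interval. That is the mean ± t × SD / √n, where n is the number of mice and t has n − 1 degrees of freedom.
5. I will plot individual differences against pair averages to look for outliers or a bias that depends on amplitude, and check whether recording order mattered.
6. I will compare each interval with our limits of −3 to +3 dB.

If the intervals lie inside those limits and the plots show no problem, I will report that average readings are unchanged within tolerance under these conditions, and the replacement probe can go into service.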